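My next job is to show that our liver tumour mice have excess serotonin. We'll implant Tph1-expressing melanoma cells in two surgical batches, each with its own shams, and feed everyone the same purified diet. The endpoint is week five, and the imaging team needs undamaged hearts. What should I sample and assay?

Dietary interference is the usual worry, but identical food rules that out as a difference between groups.

What bothers me more is that the default, urinary 5-HIAA, is one process removed from my question. If detection relies on a later reaction, anything that skips the reaction is invisible. Self-reactive T cells can slip through a cytokine screen that way: they recognise normal cells, but probably too weakly to make the cytokine.

Here, surplus serotonin may be glucuronidated instead of oxidised. Whatever the reason, mouse 5-HIAA can barely move while the right valves remodel, so I might report a false failure.

I'll assay unconjugated serotonin in urine, which also avoids a cardiac puncture. I'll freeze individual collections from the final 24 hours, then thaw, spin, acidify to pH 2–3 and run electrochemical HPLC. My endpoint will be ln(serotonin/creatinine) versus shams. Other groups' findings conflict, so the first batch gets both assays, checked against valve volumes.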